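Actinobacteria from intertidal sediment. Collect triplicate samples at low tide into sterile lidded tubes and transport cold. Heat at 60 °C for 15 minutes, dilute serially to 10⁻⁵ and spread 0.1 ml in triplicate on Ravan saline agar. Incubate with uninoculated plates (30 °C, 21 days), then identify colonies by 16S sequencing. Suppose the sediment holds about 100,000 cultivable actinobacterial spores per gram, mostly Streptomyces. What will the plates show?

Your starting figure and the dilution series set the scale. Taking the first tenfold dilution as 1 g in 10 ml, spreading 0.1 ml delivers about 1,000 spores at 10⁻¹, 100 at 10⁻², 10 at 10⁻³, one at 10⁻⁴ and 0.1 at 10⁻⁵.

The uninoculated plates never visit the shore, so they cannot reveal airborne spores entering your tubes. However, a briefly opened tube might collect a few, against 100,000 in every gram of sediment. Contamination would need to add around ten thousand per gram to shift the count by even a tenth, so it is negligible here.

Heating also separates your plate count from the original population. Streptomyces spores are less heat resistant than Bacillus endospores, and 60 °C for 15 minutes may lose some, depending on the strain. It is nevertheless within the usual range of selective pretreatments, and you would need to lose about 99% before even the 10⁻¹ plates became sparse. Partial loss is much more likely, and an unheated aliquot would help if you need an absolute count. Surviving Bacillus and relatives will also grow, but the dilute medium should limit their spread, and sequencing will distinguish them.

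You should therefore recover plenty of actinobacteria, mostly Streptomyces, appearing over one to three weeks as compact, tough colonies that often turn chalky or powdery, among some smoother colonies of other bacteria. Expect crowded plates at 10⁻¹, tens to about a hundred actinobacterial colonies at 10⁻², up to about ten at 10⁻³, and few or none at 10⁻⁴ and 10⁻⁵. The uninoculated plates should stay clear. Spread the lower dilutions as well as the last, count at 10⁻², pick isolated colonies from 10⁻² and 10⁻³, and keep the plates from drying out over the 21 days.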